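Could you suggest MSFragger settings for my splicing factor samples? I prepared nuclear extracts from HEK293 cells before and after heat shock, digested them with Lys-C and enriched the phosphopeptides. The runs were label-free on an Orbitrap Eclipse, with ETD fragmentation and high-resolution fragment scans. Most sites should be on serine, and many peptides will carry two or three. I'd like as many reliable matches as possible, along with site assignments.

A conventional search suits these files. The time to abandon variable phosphate is with HCD at a normalized collision energy of about 35 or higher. There, most serine and threonine phosphates break away, and searching them purely as labile mass offsets finds the most matches. You used ETD, which cleaves the backbone while largely leaving phosphate attached. Your fragments therefore carry the very masses that a variable modification predicts, and an offsets-only search would waste much of that evidence, particularly for peptides with several sites.

Set 79.96633 as a variable modification on S, T and Y, allowing up to three per peptide. Choose Lys-C specificity and the c and z ions appropriate to ETD. Leave labile mode off, with no phosphate offsets or fragment remainder.

Validate the results with Percolator and filter them to 1% FDR. Then localize with PTMProphet as you normally would for ETD. Before building a heat shock story around any particular residue, open its spectrum and confirm that the fragments distinguish it from neighboring serines.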